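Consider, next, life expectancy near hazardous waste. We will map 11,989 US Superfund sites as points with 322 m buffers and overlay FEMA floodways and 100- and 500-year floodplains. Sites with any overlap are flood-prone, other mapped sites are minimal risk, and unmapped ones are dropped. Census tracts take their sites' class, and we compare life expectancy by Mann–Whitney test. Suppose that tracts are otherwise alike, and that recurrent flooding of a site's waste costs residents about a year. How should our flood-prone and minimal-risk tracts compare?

Let's start with what earns a site its label. A 322 m circle covers about 33 hectares, while the waste may occupy only a few. One creek clipping the edge makes the site flood-prone, even with the waste well uphill. Our one-year penalty requires the waste itself to flood repeatedly, so we need the share of labelled sites where that happens.

Over 30 years, ground at the 100-year line expects 0.3 floods and has about a 4% chance of two or more. At the 500-year line, that chance is about 0.2%. Floodways and low ground flood much more often, but they are only part of our group. If, roughly, a third of labelled sites have waste inside a mapped zone, and a fifth to a half of those flood recurrently, only about 7–17% carry the penalty. The average gap becomes roughly 0.1–0.2 years. It shrinks further if only part of each tract's population is exposed, or if some minimal-risk sites flood from rainfall that the maps miss.

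Could our sample size rescue that? With a tract standard deviation of roughly four years and perhaps 4,000 tracts per group, the standard error of the difference is about 0.09 years. Mann–Whitney has similar sensitivity, so we need around 0.25 years for good power. A full year would be obvious, but we need at least a quarter of flood-prone tracts fully affected for reliable detection, and we probably have fewer.

We should therefore expect heavily overlapping distributions, with flood-prone tracts lower by perhaps a month or two and a marginal or nonsignificant test, even though the harm is real. To recover it, we should use waste footprints, elevations and flood histories, separate floodway, 100-year and 500-year exposure, and compare tracts whose residents live near repeatedly flooded waste with those near clearly dry sites.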